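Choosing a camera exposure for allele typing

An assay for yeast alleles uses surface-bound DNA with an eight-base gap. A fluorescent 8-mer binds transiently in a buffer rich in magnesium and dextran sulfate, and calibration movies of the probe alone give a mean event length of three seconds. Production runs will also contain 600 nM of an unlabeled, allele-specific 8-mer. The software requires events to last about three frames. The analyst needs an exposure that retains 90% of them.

The customary calculation uses the calibration lifetime, on the assumption that unlabeled strands only occupy vacant sites. However, a complementary strand at this concentration can markedly shorten events without a designed toehold. The chosen exposure would then discard too many, and their loss would be mistaken for extra blocking.

Lifetimes should therefore be measured with fast frames across 0–600 nM competitor, for both matched and singly mismatched strands. Record event frequency and localizations per molecule too, and close with a competitor-free movie to detect site loss. To interpolate across concentration C, try fitting 1/τ = 1/τ₀ + kC.

For exponential dwells, the fraction outlasting three frames of length Δt is exp(−3Δt/τ). Retaining 90% requires Δt ≤ 0.035τ. A three-second lifetime permits about 100 ms, but if competitor halved it, about 50 ms would be needed. With two components, sum their retained fractions weighted by population. Set the exposure from the condition with the briefest events.

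Because laboratories disagree about this shortening, verify it in the production buffer. Unchanged lifetimes justify the original calibration.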